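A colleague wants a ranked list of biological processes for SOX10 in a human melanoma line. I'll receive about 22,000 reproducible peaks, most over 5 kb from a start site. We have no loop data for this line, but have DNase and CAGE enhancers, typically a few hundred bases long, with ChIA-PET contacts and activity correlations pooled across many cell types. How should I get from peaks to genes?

The lack of matched loops would worry most people, but we have pooled maps, which serve about as well for enrichment.

The larger issue is that my best evidence will speak for only some of the observations. It's tempting in that position to analyse just the well-supported ones. Yet when support is missing mainly because knowledge is incomplete, that sacrifices true signal which a collective test needs.

Using links alone, I'd erase real SOX10 sites and hand over a list with processes missing. Using distance alone, I'd miss targets that lie past a neighbouring gene.

I'll layer the two, because links give a dependable advantage only when the nearest gene takes every peak they leave behind. Peaks within 5 kb of a start site get that gene. Distal peaks in linked enhancers get the union of their contact and correlation targets. Short as those enhancers are, I'll leave their edges alone, since extending them to 1 kb is known to backfire much more often than it pays. All remaining peaks get the closest start site, and the whole set goes into Poly-Enrich.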